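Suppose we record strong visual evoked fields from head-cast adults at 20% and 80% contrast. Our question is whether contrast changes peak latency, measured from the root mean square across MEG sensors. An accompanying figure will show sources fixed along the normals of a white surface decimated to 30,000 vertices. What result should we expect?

Your source model takes its directions from an approximate description of one boundary. Such approximations matter when they err by more than the instrument can detect, and when the answer is calculated through them.

The first condition may hold. Joining corresponding white and pial vertices changes orientations by about 25° and usually improves fit. Restoring or patch-averaging the white normals doesn't, probably because their 10° shift falls short of the roughly 15° that MEG resolves. Your figure may therefore come from a model that could fit better.

But your latencies are read from the sensors, before any dipole is defined, and no choice of orientation can move them. Expect an earlier peak at the higher contrast, as is usual for visual responses. Test the paired latency differences across participants, and make the figure as planned.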